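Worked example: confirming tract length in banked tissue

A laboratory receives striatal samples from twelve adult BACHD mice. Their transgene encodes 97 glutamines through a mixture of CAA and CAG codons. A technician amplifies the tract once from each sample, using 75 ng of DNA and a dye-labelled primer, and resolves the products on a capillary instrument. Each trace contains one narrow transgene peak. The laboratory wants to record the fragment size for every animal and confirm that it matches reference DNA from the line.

The amount of replication needed depends on how varied the templates are. Long, pure CAG tracts expand in the striatum into a wide range of lengths. Local maxima within that range can differ from one amplification to the next, perhaps because only a small subset of molecules contributes. Assigning such maxima to an individual requires several independent PCRs and a statement of how well each reproduces.

In the present case, CAA codons interrupt the tract and keep it somatically stable. The single narrow peak agrees with this. Whichever molecules are copied first, they yield a product of the same size, and routine sizing from one reaction is appropriate.

The analyst first verifies that the internal ladder has been assigned correctly and that the negative control is empty. The apex of each transgene peak is then read in base pairs and compared with the reference, run under identical conditions. Samples that agree within the instrument's established sizing tolerance are recorded as matching. A weak, overloaded or discrepant sample is repeated, as in any genotyping assay.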